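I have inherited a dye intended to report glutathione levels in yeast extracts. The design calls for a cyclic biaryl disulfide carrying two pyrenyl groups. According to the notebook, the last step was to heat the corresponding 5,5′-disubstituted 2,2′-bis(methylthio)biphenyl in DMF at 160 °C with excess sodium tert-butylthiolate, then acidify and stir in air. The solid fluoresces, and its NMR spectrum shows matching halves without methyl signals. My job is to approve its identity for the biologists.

What would actually show that this dye contains an S–S bond? Pyrenyl groups can glow without one, and the dithiol would fit those NMR features too. So would the dibenzothiophene, which this treatment can produce by removing one sulfur. That is my first suspect, and it would leave glutathione nothing to cleave. The chemistry is thinly documented, so I need evidence from this batch.

The deciding measurement is the number of sulfurs. I will ask for accurate masses of precursor and product under gentle ionization. A difference of 30.047 fits the intended dye, 28.031 fits the dithiol, and 62.019 points to the one-sulfur ring. If fragmentation leaves doubt, I will send the solid for sulfur analysis.

For an early clue, I will look near δ 8.6 in CDCl₃ for a bay-proton signal split by no more than about 2 Hz, taking care to distinguish it from the pyrenyl signals. I can also try borohydride, which should open a disulfide reversibly and leave a dibenzothiophene alone. I will withhold approval until both sulfurs are accounted for.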